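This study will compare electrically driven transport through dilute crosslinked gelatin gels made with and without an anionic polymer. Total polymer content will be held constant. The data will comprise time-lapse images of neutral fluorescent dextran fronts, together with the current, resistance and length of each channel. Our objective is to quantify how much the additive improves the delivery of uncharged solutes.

We will estimate separate gel ratios at 3, 10 and 70 kDa. One tracer could mislead severalfold, since increasing size can reduce mobility even in 2% gelatin yet increase it with an anionic additive.

Each condition will use at least three channels in the delivery medium. Equal field-on and field-off intervals will give μ = (v_on − v_off)/(IR/L), with current I, resistance R and length L. A common ratio will be reported only if both gels share the same μ_large/μ_small within error. Because prior evidence is inconsistent, the analyst must check for slopes in either direction.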